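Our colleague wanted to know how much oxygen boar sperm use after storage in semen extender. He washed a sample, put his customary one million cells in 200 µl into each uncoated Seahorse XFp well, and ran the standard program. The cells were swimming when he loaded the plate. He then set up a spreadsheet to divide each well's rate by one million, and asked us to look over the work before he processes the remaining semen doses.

An XFp reads only the 2 µl enclosed beneath its lowered probe, which holds 1% of an evenly mixed 200 µl suspension. His signal therefore came from about 10,000 sperm. That may be too few to distinguish from background, and his spreadsheet would understate their individual rate about 100-fold.

He should repeat the run with more cells, still unattached, and two blank wells. About eight million per well works for mouse sperm, but boar sperm need their own titration around that figure. Such crowding need not starve the cells of oxygen, because mixing replenishes what each reading removes. He should program two minutes of mixing, one of waiting and three of measuring, then confirm that raw oxygen rebounds fully and untreated rates hold steady. Incomplete recovery calls for longer mixing or fewer cells.

Afterward, he should mix each well, count a 10 µl sample, and divide the mean rate from cycles three to six by (sperm per µl × 2 µl). He should also look for settling, which would inflate the answer.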